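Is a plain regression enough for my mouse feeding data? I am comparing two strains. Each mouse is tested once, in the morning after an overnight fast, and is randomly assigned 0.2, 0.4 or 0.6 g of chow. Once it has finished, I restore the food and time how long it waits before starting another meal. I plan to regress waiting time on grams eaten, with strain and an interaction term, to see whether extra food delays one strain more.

Best answer: Data like yours arise when an animal with an essentially empty gut eats one known portion and then decides when to eat again. What it holds at the start of the wait is therefore very nearly what you served.

Meal size becomes a poor predictor in continuous records, where animals return to the hopper with earlier food still inside them. A small meal can then leave a mouse quite full. In that setting you would carry previous meals forward with a square-root emptying model and regress each interval on the estimated fullness.

Your mice were fasted and contribute one interval each, so that calculation would just return the grams already in your spreadsheet. Go ahead with `wait ~ grams * strain`. The intercept estimates baseline waiting, the slope estimates extra delay per gram, and the interaction tests whether that delay differs between strains. Plot the points to check that straight lines are reasonable, and give a confidence interval for the difference in slopes. State that the conclusion concerns the first meal after a fast.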